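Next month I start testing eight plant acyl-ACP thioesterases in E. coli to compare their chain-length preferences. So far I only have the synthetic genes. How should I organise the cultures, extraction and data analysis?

I'd express all eight in a fadD mutant such as K27, which cannot degrade the released fatty acids, and compare them as methyl esters by GC. Use one vector with a lac or arabinose promoter, since K27 lacks T7 polymerase, and remove the transit peptides at equivalent positions. BL21(DE3) will do for a rough screen but consumes some product.

Grow three colonies per construct, alongside empty vector and California bay FatB1 as a C12 control, with one complete replicate set per day. Induce 10 mL cultures at an OD600 of about 0.5, grow for 24 hours at 30 °C and record the final OD.

Take 2 mL of whole culture, because longer acids stay with the cells. Add C7, C11 and C15 internal standards, acidify and extract with chloroform and methanol. Methylate in methanol containing 2% sulfuric acid for an hour at 80 °C in sealed tubes, then add saline and extract into hexane. Evaporate cautiously before methylation and never afterwards, as short esters disappear readily. If C16 and C18 differences matter, first isolate the free acids by TLC to remove membrane lipids.

Calibrate against a standard mix, subtract the vector background and plot both mol% and total yield per OD, showing each replicate. Check soluble protein before calling a weak producer inactive.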